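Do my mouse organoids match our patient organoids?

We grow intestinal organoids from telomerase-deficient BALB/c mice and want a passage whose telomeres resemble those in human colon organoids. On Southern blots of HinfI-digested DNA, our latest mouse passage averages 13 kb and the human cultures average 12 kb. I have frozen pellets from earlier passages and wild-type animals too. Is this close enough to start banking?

Subtract the subtelomeric DNA from each mean before choosing a passage. HinfI sites are scarce near mouse chromosome ends, so a terminal fragment can carry roughly 10 kb of nontelomeric DNA, against a few kilobases in humans. Your mouse organoids may already have far shorter repeats than their human counterparts. That figure comes from C57BL/6-derived material, so measure your own for BALB/c.

1. Digest DNA from your wild-type, early and late cultures. Quantify it fluorometrically after digestion and load equal amounts on one pulsed-field gel.

2. Run the shorter samples on a constant-field 0.7% gel too, since pulsed-field analysis can miss fragments under about 5 kb.

3. Denature the DNA, hybridize with a telomeric probe and subtract background. From intensities ODᵢ at lengths Lᵢ, calculate each lane's signal, I = ΣODᵢ, and mean, M = ΣODᵢ/Σ(ODᵢ/Lᵢ).

4. Fit M = S + kI to the mouse lanes of each gel. The probe reports repeat content, so the length remaining at zero signal, S, estimates the subtelomeric portion. Check that the fits are straight and agree. Uneven loading and interstitial repeats can distort them.

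5. Report M − S with its uncertainty and the raw mean. Convert the human value using its own offset, or sequence that sample.

6. Check the corrected ratio by quantitative FISH, mixing both species' metaphases on one slide and identifying them by centromere position.

If S turns out close to 13 kb, its error could rival your answer, and nanopore sequencing is preferable. Ligate an overhang-complementary adapter to undigested DNA and measure from adapter to subtelomere. To avoid favoring short tracts, add reads from longest to shortest until read length drops below the running median telomere length. Report that median and the fraction under 3 kb.

Bank the passage whose repeat length matches, which will probably be an earlier one.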